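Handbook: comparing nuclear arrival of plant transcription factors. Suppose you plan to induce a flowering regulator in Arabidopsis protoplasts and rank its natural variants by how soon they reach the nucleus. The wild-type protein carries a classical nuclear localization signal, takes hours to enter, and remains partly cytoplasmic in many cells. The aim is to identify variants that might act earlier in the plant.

1. Test the culture before ranking anything. If protoplasts have too little of the relevant importin, arrival times may say more about the preparation than the plant. For fly PER and TIM, added importin α1 makes entry earlier and fuller in one slow cell subline, although extra in the animal does not change behavioral period.
2. Express your protein's importin α constitutively, at full length. It needs its importin-β-binding domain to deliver cargo.
3. Transfect the inducible wild-type regulator with that plasmid or an equal amount of empty vector. This pairing shows whether your system responds at all, with total DNA held constant.
4. Include a localization-signal mutant, to check that any gain uses the expected route.
5. At two, four and eight hours after induction, blind-score at least 100 cells per condition as nuclear, uniform or cytoplasmic. Early samples reveal onset, and late ones reveal completeness.
6. Let the result set the design. With no change, leave the importin out. With earlier or fuller entry, rank the variants under both conditions and state that entry is sensitive to importin dose.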